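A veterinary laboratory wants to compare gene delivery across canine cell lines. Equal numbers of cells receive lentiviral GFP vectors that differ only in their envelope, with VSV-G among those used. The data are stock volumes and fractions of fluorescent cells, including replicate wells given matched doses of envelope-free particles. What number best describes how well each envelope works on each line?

If successful events fall randomly on cells with mean m, the unlabelled fraction is exp(−m). An unsaturated positive fraction p therefore gives m = −ln(1 − p), and activity per stock volume v is T = (m − m_background)/v.

Each event requires entry followed by expression, so approximately T = A × E × C. Here A reflects stock concentration, E is that envelope's entry efficiency in the line, and C is the line's support for the core.

Dividing by VSV-G gives (A × E)/(A_G × E_G). Although C cancels, E_G remains, and it varies among lines. When it falls tenfold, the ratio rises tenfold with no improvement in test entry.

Likewise, T_G = 0 can mean either E_G = 0 or C = 0. Reproducible signal above background from any envelope establishes C > 0. Hence test every combination and retain every line with such a signal. Entirely negative lines remain unresolved.

To cancel A, measure the same stock on a fixed susceptible line and report log10(T_line/T_reference) for each envelope, giving upper bounds for nondetections. This proposed score still contains C, so isolating entry requires an independent assay.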